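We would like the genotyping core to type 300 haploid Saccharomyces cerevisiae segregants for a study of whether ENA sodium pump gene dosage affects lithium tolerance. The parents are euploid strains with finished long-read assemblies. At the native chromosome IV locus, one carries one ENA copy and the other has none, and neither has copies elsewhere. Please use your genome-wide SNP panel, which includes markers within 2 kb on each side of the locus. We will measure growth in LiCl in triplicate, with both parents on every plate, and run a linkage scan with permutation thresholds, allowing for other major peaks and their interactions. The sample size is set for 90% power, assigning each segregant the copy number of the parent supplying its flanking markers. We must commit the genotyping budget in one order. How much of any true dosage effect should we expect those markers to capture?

The markers report which parent supplied the region, so what matters to me is how often a spore could inherit one parent's flanks without that parent's ENA copy number.

My first concern at ENA would be unequal crossing over. Many strains carry a tandem array there, and misaligned repeats can produce new copy numbers that SNPs cannot report. But this cross pairs one copy with none, so there is no array to misalign. The finished assemblies also exclude copies segregating elsewhere, and with euploid parents I expect an extra chromosome IV to be very rare.

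An ordinary crossover could separate the gene from one marker. At a typical yeast rate of roughly 0.3 to 0.4 centimorgans per kilobase, I expect up to about four or five of the 300 segregants to recombine between the two markers, or somewhat more near a hotspot. Their flanks would disagree, so they would be recognised as uncertain and cost little information.

Gene conversion could be less visible, copying ENA into the empty site or removing it while leaving both markers unchanged. That requires converting a whole insertion of several kilobases without taking in either nearby SNP, which I expect in very few spores. Even if 1% of segregants were silently misassigned, the estimated difference between the groups would retain about 98% of its true size, and the markers would capture about 96% of the variance due to dosage. That would take only a point or so off your power.

Other major loci could modify the effect, but your scan allows for them, and they do not change how faithfully these markers track ENA. The effect here is that of one copy against none, inherited together with any tightly linked variants.

I am confident you can expect the markers to capture nearly all of it, probably 95% or more of the dosage variance. I would place the SNP panel order as planned, without a separate copy number assay.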